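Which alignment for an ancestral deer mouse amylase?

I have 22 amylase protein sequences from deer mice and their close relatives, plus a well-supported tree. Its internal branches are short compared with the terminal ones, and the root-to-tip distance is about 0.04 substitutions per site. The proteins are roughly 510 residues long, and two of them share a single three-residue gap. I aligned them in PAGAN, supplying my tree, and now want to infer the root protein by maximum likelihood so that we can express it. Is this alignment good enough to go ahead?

Best answer: Yes, keep it. Run marginal reconstruction on the untrimmed alignment with your trusted tree, and use likelihood-based indel inference to decide whether the root had those three residues. Before ordering the gene, look through the posterior probabilities and note any sites with a plausible second residue, as you would for any ancestor.

The choice of aligner becomes serious when a family has diverged by around one substitution per site from root to tip, with short internal branches and something approaching one indel per twenty substitutions. In such families, handing PAGAN even the correct tree can worsen the root sequence. Homologous residues also get split into separate columns, which probably explains why the ancestors come out too long. There you would start with MAFFT L-INS-i and cross-check against PRANK given your tree.

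Your tree has that shape, but its height is 0.04, some twenty-five times smaller, and you have just one gap to place. There is almost no doubt about which residues correspond, so any standard aligner should give you essentially the same columns and the same ancestor.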